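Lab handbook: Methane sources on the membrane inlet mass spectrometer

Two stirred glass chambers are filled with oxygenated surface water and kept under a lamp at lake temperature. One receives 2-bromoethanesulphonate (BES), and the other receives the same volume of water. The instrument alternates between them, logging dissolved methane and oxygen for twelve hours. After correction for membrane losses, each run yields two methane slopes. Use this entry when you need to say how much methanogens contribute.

The difference between these slopes equals inhibited methanogenesis minus any production that BES stimulates, and in lit, oxygenated water BES can raise production many-fold without detectable methanogen activity.

1. Measure methanogen mcrA genes and transcripts in starting water and final control water, because attribution needs evidence independent of BES. Record detection limits.
2. Compare slopes from replicate runs with a two-sided test, because either chamber may be faster.
3. Without independent evidence, report only the net BES effect. Matching slopes cannot exclude methanogens, since stimulation could offset even complete inhibition.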